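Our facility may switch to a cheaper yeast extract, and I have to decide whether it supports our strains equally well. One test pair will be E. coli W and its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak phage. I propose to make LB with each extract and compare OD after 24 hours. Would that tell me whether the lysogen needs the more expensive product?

Compare full growth curves in both broths before choosing a supplier. Some K-12 lysogens of the outbreak phage grow at the normal rate in LB but then sink to about 10–30% of their parent's final OD, most likely because the prophage induces. Your host and deletion derivative may behave differently, but a similar fall would make an adequate extract look deficient.

Using your approved containment, track three cultures per strain and broth for 24 hours. Retain exponential starter and endpoint samples, boil 50 μL of each for 10 minutes, and run qPCR against gapA. Since stx2a is deleted, target a retained phage gene. Estimate the ratio's change as 2^(−ΔΔCt), where ΔΔCt is the endpoint's phage-minus-gapA Ct difference less the starter's.

If the lysogen alone declines, set that endpoint aside. A thousands-fold increase makes phage lysis likely, whereas little change calls for colony counts and microscopy. Pay for the dearer extract on nutritional grounds only if the cheaper one gives poorer growth with no crash and no matching rise in phage copies.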